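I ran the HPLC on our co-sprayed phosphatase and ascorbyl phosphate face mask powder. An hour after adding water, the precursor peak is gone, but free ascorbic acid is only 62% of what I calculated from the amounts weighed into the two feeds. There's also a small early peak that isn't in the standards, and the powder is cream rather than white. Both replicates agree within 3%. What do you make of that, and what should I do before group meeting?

My best bet is that the enzyme worked and some of the released ascorbic acid then oxidised. The early peak could be dehydroascorbic acid or a breakdown product, though these absorb weakly, so its area won't tell you how much. The cream colour suggests some reaction during drying or storage, provided your ingredients aren't cream already.

Check the calculation first, though. Ascorbyl phosphate salts yield only about 45 to 60% of their weight as ascorbic acid, depending on the salt and hydration, so a missed correction could explain the entire gap. Powder moisture and unequal feed delivery would also make the weighed amounts misleading, and good replicates rule out none of these.

The quickest test is to split a fresh one-hour sample and treat half with about 5 mM TCEP for 30 minutes at pH 4 to 5. Dilute the untreated half straight into cold 3% metaphosphoric acid, and do likewise with the other after reduction. Any gain is dehydroascorbic acid, although material that has degraded further won't come back.

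To find when the loss happens, dissolve powder directly in the cold acid for a true time zero, then quench water-activated samples at 5, 15, 30 and 60 minutes. Run an ascorbic acid spike alongside. If the level rises and falls, it is oxidising after mixing, so try 0.05 to 0.1% EDTA if your phosphatase tolerates it (alkaline phosphatase won't), or less enzyme to slow release. If time zero is clean but short of precursor, weigh what each pump delivers.

If ascorbic acid or the early peak is present at time zero, dry the powder further and store it in foil with desiccant. If the phosphatase went through the nozzle's inner channel, also try it in the outer, with the precursor inside. The droplet core stays wet longest, so a small substrate can probably diffuse in and react with enzyme there during drying. The swap may not help every enzyme, so compare time zero and recovery both ways, and fall back on blending separately dried powders.

For group meeting, prioritise the calculation, TCEP and time zero, and report complete precursor loss with 62% recovery, oxidation suspected. Include the 15-minute point if you can, since that is closer to how long a mask is worn.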